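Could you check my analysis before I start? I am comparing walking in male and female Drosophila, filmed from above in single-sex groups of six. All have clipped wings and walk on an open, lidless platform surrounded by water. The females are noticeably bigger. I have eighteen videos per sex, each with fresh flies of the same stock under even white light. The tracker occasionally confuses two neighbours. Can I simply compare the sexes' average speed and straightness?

Tracks like yours come from software that locates each fly in every frame and links those positions over time. Overlaps confuse the linking, so experimenters often lower the lid to keep flies from climbing over each other. That can bias a sex comparison, because a close ceiling alters locomotion more in females, probably owing to their size. Your platform has no lid, however, so neither sex is short of headroom. There is no height effect to pilot or correct, and your comparison can go ahead.

Calculate speed and straightness for each track, then average over the six flies. This gives eighteen independent observations per sex. Plot them and estimate each difference with a confidence interval, using Welch's t-test if the distributions look reasonable.

Occasional confusion between flies of the same sex and stock should barely move those averages. Fix the identities in a few videos to make sure. As usual, show the rim and the interior separately, and describe the result as applying to wing-clipped flies on an open platform.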